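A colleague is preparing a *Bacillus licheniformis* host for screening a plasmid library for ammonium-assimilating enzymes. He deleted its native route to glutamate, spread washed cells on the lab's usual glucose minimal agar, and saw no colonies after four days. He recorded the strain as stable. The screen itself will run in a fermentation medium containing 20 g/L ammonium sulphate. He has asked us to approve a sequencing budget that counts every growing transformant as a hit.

Most people would first divide three by the number of cells plated, take that as the upper limit on escape frequency, and budget for almost no false hits. That limit applies only to the agar he used. The screening medium supplies about 300 mM ammonium, at which a degradative host enzyme running backwards might support growth. Mutants using such an inefficient route could have been present on his plates without forming colonies.

Before approving the budget, repeat the test with more ammonium. Spread about 10⁷ washed, empty-vector cells per plate on the usual agar, on agar with 134 mM ammonium sulphate, on each with 74 mM urea, and on the actual screening medium solidified with agar. Include wild-type controls and incubate for at least eight days. Adding more plates of the original recipe would leave the question open.

These concentrations come from *B. subtilis*, so his host may behave differently. Estimate false hits as the escape frequency on screening medium multiplied by the cells screened. If that number is appreciable, budget for retransforming candidate plasmids into fresh host.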